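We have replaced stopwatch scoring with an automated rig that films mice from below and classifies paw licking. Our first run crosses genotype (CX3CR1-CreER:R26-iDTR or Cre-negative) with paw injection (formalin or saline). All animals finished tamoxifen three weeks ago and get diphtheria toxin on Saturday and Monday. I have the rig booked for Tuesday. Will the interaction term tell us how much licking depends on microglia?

Rebook for Thursday, three days after the final toxin injection. Dorsal root ganglion macrophages stay sensitive to the toxin despite your three-week wait, and they too promote pain. Tuesday's interaction would probably combine their loss with microglial loss, however accurately the rig scores. By Thursday their numbers should be restored while spinal microglia remain scarce.

Evidence for this timing is limited, so stain the filmed animals: Iba1 in cord and lumbar ganglia, F4/80 in paw skin. Only the cord should be depleted. Reduced late licking with intact early licking cannot establish selectivity.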